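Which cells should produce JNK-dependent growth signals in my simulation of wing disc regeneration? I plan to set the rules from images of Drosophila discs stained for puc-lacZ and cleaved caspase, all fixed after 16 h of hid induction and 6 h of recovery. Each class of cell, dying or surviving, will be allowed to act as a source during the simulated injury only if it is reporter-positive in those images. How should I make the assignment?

The cells that show puc-lacZ change with the ablation schedule. Yours labels mainly survivors, whereas a 6 h pulse with 6 h of recovery labels dying cells as well. Your images alone would therefore build a survivors-only rule into every prediction.

Get discs from that shorter schedule, with identically shifted controls lacking hid, and score both classes again. Keep the recovery, because little induction is visible when the short pulse ends. If the assignments differ, base the rules on a time course. Don't exclude dying cells as sources before making that comparison.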